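A flask of Pseudomonas putida can express a tetracycline-controlled gene almost fully before anyone adds inducer, although the same cassette is well regulated in E. coli. Too little repressor is a possible reason. The uninduced flask is then useless as a negative control, because being "off" depends on the host as well as the construct.

Exercise.

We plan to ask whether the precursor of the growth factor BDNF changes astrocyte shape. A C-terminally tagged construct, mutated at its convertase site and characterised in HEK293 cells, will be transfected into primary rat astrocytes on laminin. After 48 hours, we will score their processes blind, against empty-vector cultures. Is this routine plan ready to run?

Solution. The plan carries a disabled function into a new host and assumes that it stays disabled. Different cells supply different machinery, so activity that is negligible in one can be substantial in another.

Here the mutation corresponds to the repressed switch, and astrocytes to the new bacterium. If they cut the mutant, effects of mature BDNF could be credited to its precursor. The mechanisms differ, however: a protease may bypass the mutation altogether, so we must look beyond the altered site.

Cleavage-site mutants need validating in each host. Human GDF15 R193A resists processing in SW480 cells but yields mature-sized protein in Caco-2, possibly through a second motif. For BDNF in astrocytes this is only a suspicion, but it calls for a pilot. Scan the whole precursor for two arginines separated by two residues. Then blot reduced medium for the tag, comparing empty vector, wild type and mutant in both cell types. Run the shape experiment only if the astrocytes' mature band is negligible, and otherwise change the construct.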